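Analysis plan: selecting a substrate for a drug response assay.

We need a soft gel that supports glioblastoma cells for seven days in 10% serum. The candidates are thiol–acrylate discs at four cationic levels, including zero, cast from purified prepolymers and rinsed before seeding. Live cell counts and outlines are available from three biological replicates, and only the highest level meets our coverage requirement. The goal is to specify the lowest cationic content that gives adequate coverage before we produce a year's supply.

Cell counts on briefly rinsed gels reflect processing as well as network charge. Residues left after curing probably hinder attachment, while strong charge masks the harm. Neutral and weakly charged gels can carry several times more cells after cleaning, sometimes ten times more. Choosing from the existing counts could therefore commit us to charge we do not need, so selection will follow these steps.

1. We will assign discs of all four formulations to rinse-only, ethanol-only and dialysis groups, staggering casting so that all are seeded together.
2. Cured discs in the dialysis group will spend several days in a large excess of water, renewed daily. Because the minimum time is unknown, we will lengthen it until neutral gel counts level off.
3. Dialyzed and ethanol-only discs will receive one hour in 70% ethanol. The latter will show whether disinfection alone helps.
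4. All discs will receive three sterile PBS washes and one hour in medium at 37°C. We will remeasure stiffness and swelling in PBS on spares, since ester crosslinks can hydrolyze.
5. We will seed alongside tissue culture plastic and count attachment after a few hours. On days 3 and 7, we will record live density, spread area and circularity (4π × area/perimeter²). Low dead counts will not be taken as evidence of cleanliness, because unattached cells wash away.
6. We will calculate cationic-to-neutral density ratios within each treatment and test the charge-by-purification interaction by two-way ANOVA on biological replicates.

If the ratios approach one because neutral gels improve, charge is unnecessary for colonization. We will select the least charged dialyzed formulation with adequate coverage, mechanics and spreading, since cells can stay rounded after their numbers recover. The cleaning schedule will become part of the production specification.

Support for this effect is limited and its mechanism is unconfirmed, so we will repeat the comparison if the cell line or serum level changes.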